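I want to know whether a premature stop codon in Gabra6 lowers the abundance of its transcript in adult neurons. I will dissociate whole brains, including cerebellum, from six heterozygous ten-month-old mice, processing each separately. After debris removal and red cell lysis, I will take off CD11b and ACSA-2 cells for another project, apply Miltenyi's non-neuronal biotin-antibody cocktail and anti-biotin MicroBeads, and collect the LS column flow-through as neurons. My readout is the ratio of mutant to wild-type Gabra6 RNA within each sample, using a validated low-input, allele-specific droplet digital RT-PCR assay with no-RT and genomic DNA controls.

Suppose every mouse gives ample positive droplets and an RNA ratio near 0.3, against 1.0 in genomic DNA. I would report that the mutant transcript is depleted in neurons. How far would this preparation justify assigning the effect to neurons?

The LS flow-through is neuronal only by subtraction. It will probably contain some oligodendrocytes, endothelial cells and astrocytes that escaped the beads, and ten-month-old neurons survive dissociation poorly, though purity and yield results differ between laboratories. For a widely expressed gene, that would leave me unsure whose RNA I had measured.

But my assay counts only Gabra6, which is essentially confined to mature cerebellar granule cells and the related granule cells of the cochlear nucleus. Both are neurons. A contaminating cell that makes no Gabra6 adds to neither allele, so it can dilute the signal without moving the ratio. For neurons to sit at 1.0 while the sample reads 0.3, contaminants would have to supply more than half of all the Gabra6 molecules, even if they contributed only the wild-type allele. With the cerebellum included and granule cells so numerous, that is very hard to believe.

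Free RNA and cell fragments could also pass through the column, but any Gabra6 they carry should have come from those same neurons. Poor recovery would matter if it left so few molecules that the ratio became noisy, and ample positive droplets with agreement across six mice rule that out. The genomic ratio of 1.0 and the assay validation argue against unequal detection of the alleles, while the no-RT controls cover DNA carryover.

Could dissociation itself create the imbalance? Both alleles share each cell, so selective cell loss should not favour either one. Stress can suppress translation and with it nonsense-mediated decay, but I would expect that to push the ratio toward 1.0 and understate the depletion. I am not claiming to have demonstrated the decay mechanism in any case.

So I am confident in assigning the effect to neurons, with the justification coming mainly from where Gabra6 is expressed. Further sorting or a purity panel would not change that reading. I will go ahead as planned and report that the mutant transcript is at about 30 percent of the wild-type level in Gabra6-expressing neurons, predominantly cerebellar granule cells.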